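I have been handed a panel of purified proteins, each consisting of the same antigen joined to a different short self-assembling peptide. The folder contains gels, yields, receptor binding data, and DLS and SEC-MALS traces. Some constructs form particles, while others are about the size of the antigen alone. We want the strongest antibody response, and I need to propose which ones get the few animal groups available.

What can these traces rule out? They describe behavior in buffer, and a fusion that looks monomeric on both instruments can still be much more immunogenic than plain antigen. I will therefore reject only for impurity, precipitation, low yield or lost binding, and reserve places for apparent monomers. Slightly slower receptor dissociation, or better lymph node retention at 72 hours, would raise a candidate's priority. Neither is a validated predictor, so neither gets a veto. The real test is immunization beside the same antigen unfused, with dose and adjuvant held equal.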